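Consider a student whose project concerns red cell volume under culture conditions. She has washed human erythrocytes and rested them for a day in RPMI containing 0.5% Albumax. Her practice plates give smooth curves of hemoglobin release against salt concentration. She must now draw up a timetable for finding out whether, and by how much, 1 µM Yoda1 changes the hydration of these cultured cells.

Such curves arise because each erythrocyte swells in dilute saline until it ruptures. Cells that begin with less water tolerate greater dilution. After PIEZO1 activation, the curve moves only once potassium efflux has sufficiently outrun sodium entry, and the time this takes depends on the medium.

**Choosing the times.** At 1 µM, Yoda1 needs about 6 hours to cause detectable dehydration in RPMI/Albumax, although half an hour suffices in saline with 2 mM calcium. A timetable ending at 3 hours will probably suggest that nothing happens. The likely, though unproven, explanation is weak Gardos channel activation at RPMI's 0.42 mM calcium. Microscopy and calcium imaging offer no shortcut, since both show responses within minutes, long before measurable water loss.

**Procedure.** The student should dose early in the morning, incubate at 37 °C, and collect at 0.5, 3, 6 and 24 hours. She needs about four donors, each with a vehicle control at every collection. For a positive control, she gives the same dose for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES at pH 7.4.

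At each collection, she transfers 10 µL portions into 250 µL of each hypotonic solution, spins them after 5 minutes, and measures supernatant absorbance at 415 nm. A four-parameter sigmoid gives the midpoint tonicity, C50. Treated C50 minus vehicle C50 measures the effect, with negative values indicating dehydration.

**Interpretation.** Provided the saline control shifts, early overlap in culture is expected. If it does not, the compound and assay need checking. A late shift should be accompanied by potassium loss greater than sodium gain, and by a fall in (wet mass − dry mass)/dry mass after correcting the pellet for trapped medium.

These times rest on little evidence. She should use her first run to estimate the shift and place extra samples, and establish the timing again for fresh cells, higher doses, added calcium or PIEZO1 variants.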